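Until enough time has passed, slow and unable look exactly alike. Take the cattle bacterium Campylobacter fetus, whose varieties are distinguished by whether they release hydrogen sulfide and blacken a test strip. Slow producers leave it white at the standard three days and get misnamed, although most show by five.

Or take laboratory E. coli mutants plated around an antibiotic. Resistant colonies usually appear within two days, but under sulfonamides they can need about a week, so an early look finds nothing. Both deadlines were set by quicker cases.

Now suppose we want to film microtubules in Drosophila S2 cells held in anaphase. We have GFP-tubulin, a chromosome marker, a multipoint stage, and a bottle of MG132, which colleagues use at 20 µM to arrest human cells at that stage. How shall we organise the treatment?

Notice that our expectations come from another cell type, so we could be allowing a slower one too little time. Exit from mitosis is our strip reading, our look at the plate. Dose at onset, as works in human U2OS cells, and S2 cells sail through, probably because uptake is slow. We'd wrongly call them insensitive.

The microbiologists can postpone their deadline. We can't, so we start earlier. Mark plenty of metaphase cells, add 20 µM MG132 straight after a baseline round, and watch for at least an hour. Keep those entering anaphase about 30–60 minutes after dosing, a provisional window that you should confirm in your first dish.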